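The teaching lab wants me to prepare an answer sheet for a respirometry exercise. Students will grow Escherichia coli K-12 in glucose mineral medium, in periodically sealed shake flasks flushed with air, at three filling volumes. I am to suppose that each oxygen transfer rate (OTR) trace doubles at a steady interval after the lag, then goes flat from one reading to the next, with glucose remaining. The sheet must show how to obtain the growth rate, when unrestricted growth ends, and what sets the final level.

Is there any reason to stop the fit before the plateau? There would be if the rise slowed gradually. Methylococcus capsulatus does that in intermittently sealed flasks on oxygen-poor methane gas, where exponential growth ends hours before OTR is level. But this exercise uses air, and the traces keep their doubling interval right up to a sharp corner. There is no intervening stretch to remove, so the ordinary analysis applies.

These are the steps I will put on the sheet.

1. Plot OTR and ln(OTR) against time for each flask. Leave out the lag and any early readings too small to distinguish from noise.

2. Locate the corner on the OTR plot. With a steady doubling interval, the logarithmic plot stays straight up to that same point.

3. Fit ln(OTR) = a + µt from the end of the lag through the last rising reading. Oxygen uptake is proportional to biomass during unrestricted growth, so the slope µ is the specific growth rate. The doubling time is ln(2)/µ.

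4. Estimate the oxygen ceiling for each fill as kLa × C*, where kLa is the transfer coefficient and C* is the oxygen saturation concentration under air. A shake-flask correlation gives the ceiling from osmolality, shaking speed, orbit, flask diameter and liquid volume.

5. Overlay the three curves, shifting them in time to match their exponential phases if the lags differ. Under oxygen transfer limitation, the fullest flask turns first and has the lowest plateau.

6. Compare the plateaus with the calculated ceilings. If they lie close and fall as volume increases, conclude that oxygen transfer sets the final level.

Cutting hours off these traces would only discard good readings and place the end of exponential growth too early. My answer sheet will use the whole rise after the lag and give the start of the plateau as the end of unrestricted growth.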